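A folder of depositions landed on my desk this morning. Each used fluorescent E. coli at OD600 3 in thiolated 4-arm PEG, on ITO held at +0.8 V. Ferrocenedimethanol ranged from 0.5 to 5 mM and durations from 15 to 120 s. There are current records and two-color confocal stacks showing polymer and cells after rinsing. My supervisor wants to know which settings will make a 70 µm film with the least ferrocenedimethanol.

A single fit of thickness against charge would imply that any concentration gets there eventually. I cannot assume that with living cells. They probably intercept oxidized mediator and recycle it to the electrode, so a slow supply can pass plenty of charge while crosslinking almost nothing.

I will integrate each current record and draw separate thickness and cell-count curves for each concentration. At overlapping charges, I will compare films and note mean current density, Q/(area × time). A curve that stays near the baseline rules out its concentration. I anticipate that below about 2 mM, with 2 mM itself borderline. Before trusting the counts, I need to confirm that settling times were alike.

Then I will choose a concentration with clear growth and some margin. My provisional choice is 5 mM, where thickness ≈ 60 µm × √(t/60 s) suggests about 80 s. A fresh film will check that estimate.

I will not extrapolate to ten-minute dilute runs, since behavior that far beyond two minutes is untested.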